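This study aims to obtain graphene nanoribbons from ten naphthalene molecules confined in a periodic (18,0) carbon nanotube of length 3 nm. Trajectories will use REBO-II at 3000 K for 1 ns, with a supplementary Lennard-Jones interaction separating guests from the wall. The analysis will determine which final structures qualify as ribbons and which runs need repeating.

Because bound hydrogen prevents full fusion under default parameters, we will increase the attractive C–H exponent from 1.4344 to 1.54 Å⁻¹, giving an isolated bond of about 3.8 eV. Nothing else will change. The increase is deliberately small, since slightly excessive weakening can turn the carbon into clumps or cages.

Qualifying products must be both hexagon-rich and flat, as cages also contain hexagons. Flatness will be scored as the guests' mean atomic distance from their best-fit plane. Repeats will move the exponent in 0.01 increments, upward for persistent hydrogen-rich fragments and downward for clumping or curling.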